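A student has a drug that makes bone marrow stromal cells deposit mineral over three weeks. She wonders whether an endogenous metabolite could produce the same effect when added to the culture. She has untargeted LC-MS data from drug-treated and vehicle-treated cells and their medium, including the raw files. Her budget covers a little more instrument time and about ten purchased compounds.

**1. What should she measure before ordering anything?**

She needs a comparator, because many drug responses have nothing to do with mineralization. It should share the drug's target or structure without causing mineral deposition. She must confirm both its inactivity and that it reaches the target, since poor entry would make the comparison misleading. A pilot expression time course identifies a sampling time before the phenotype develops. She then profiles cells and medium from baseline, vehicle, drug and comparator groups together. A targeted run with about six replicates each is a reasonable start.

**2. How should she rank candidates, and why not take the largest increases?**

She removes medium ingredients and changes shared with vehicle, keeping significant rises and falls. Using ANOVA and Tukey's test, she ranks first those for which the drug differs from both controls and the comparator resembles vehicle. Other drug–comparator differences follow, and shared responses come last.

Direction is a poor guide because cellular abundance reflects synthesis plus uptake, minus consumption and export. An exported signal can fall in cells yet remain too dilute to enter the medium's peak table. She therefore integrates every candidate in the raw medium data by mass and retention time, without a threshold. Those rising there move up, and undetectable ones stay eligible. If no comparator exists, she ranks on this evidence and reserves places for both directions.

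**3. What would make a candidate convincing?**

The exact molecule should induce mineralization in a dose series while preserving viability. Close relatives can behave differently, so class representatives suit only the lower ranks. She checks any hit against structural neighbors and breakdown products. To separate production from depletion, she measures its biosynthetic enzyme and traces labeled precursors, labeling each building block because a large endogenous pool can swamp one label. She also excludes leakage from damaged cells before inferring secretion. These checks matter because the approach rests on little evidence, and many decreases simply reflect consumption or reduced synthesis.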